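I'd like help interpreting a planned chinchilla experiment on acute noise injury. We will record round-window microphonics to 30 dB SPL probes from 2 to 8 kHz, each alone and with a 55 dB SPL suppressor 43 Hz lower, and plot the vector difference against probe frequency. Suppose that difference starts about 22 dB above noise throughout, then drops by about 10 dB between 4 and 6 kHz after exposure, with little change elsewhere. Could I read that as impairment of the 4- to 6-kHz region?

The residual left by this subtraction reflects hair-cell function near the suppressor's cochlear place. A probe-frequency axis therefore misleads when the tones are far apart. With a suppressor at 2.1 times the probe frequency, it misplaces damage by about an octave.

Your tones are only 43 Hz apart, which is about one percent at 4 kHz. They share essentially the same place, so your axis is right. Close spacing does yield a small residual, which matters when it approaches noise, but your supposed baseline has ample margin. Given that margin, a near-probe suppressor registers broad mid-frequency damage about as strongly as a higher one.

I would analyze the recordings in the ordinary way.

1. For each condition, extract amplitude and phase at the probe frequency, using a window long enough to separate tones 43 Hz apart.

2. Subtract the response with the suppressor from the response without it, as complex numbers, and take the magnitude of the result.

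3. Repeat each condition and estimate noise from half the difference between the repeated complex residuals. Require baselines more than 6 dB above noise, which 22 dB easily satisfies.

4. Estimate noise again after exposure. If it is unchanged, the reduced residuals will still be about 12 dB above it, so the drop is measurable. Check also that the electrode and sound calibration have stayed stable.

5. Calculate the change at each frequency as 20 times the base-ten logarithm of the later magnitude divided by the baseline magnitude.

6. Plot those changes against probe frequency, and mark where they exceed the variation between repeats.

There is no need to record again with wider spacing or to shift the axis. If the result looks as you describe, conclude that hair-cell function is reduced in roughly the 4- to 6-kHz region.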